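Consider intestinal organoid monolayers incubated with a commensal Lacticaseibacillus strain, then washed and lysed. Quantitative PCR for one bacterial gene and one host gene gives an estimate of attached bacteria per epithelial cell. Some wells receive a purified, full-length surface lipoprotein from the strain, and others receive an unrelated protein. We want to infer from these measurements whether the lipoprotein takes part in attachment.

PCR counts every retained bacterium, however it was held. Let A be attachment in control wells, and let the added protein prevent a fraction f of it. If that protein also binds bacteria, it anchors an additional B bacteria per cell. The treated-to-control ratio is then

R = [A(1 − f) + B]/A = 1 − f + B/A.

The usual estimate, f = 1 − R, therefore requires B to be zero. Yet B can reach ten times A or more, while f cannot exceed one. Increasing the dose may simply increase B.

One ratio cannot determine two unknowns, so B must be removed physically. Measure protein binding to bacteria and to dissociated host cells by cytometry, with antibody-only blanks. If both bind, express the predicted ligand-binding domain, first discarding the N-terminal region. Verify that it keeps host binding and has lost bacterial binding.

Now assay fragment, full-length and unrelated protein in parallel for one hour, from 0.1–10 µg/ml upward until the fragment saturates the cells. The fragment gives f directly, while a full-length R above one exposes the extra term. A positive f implicates the blocked sites, which related adhesins may share.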